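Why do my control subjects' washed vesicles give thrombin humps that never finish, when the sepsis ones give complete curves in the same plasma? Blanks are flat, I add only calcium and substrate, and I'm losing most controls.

Healthy people's vesicles are a weak trigger, and the plasma's tissue factor pathway inhibitor (TFPI) damps them further. Thrombin forms late and slowly, and the run ends before it decays. Sepsis vesicles often bring enough tissue factor to finish.

Block TFPI for both groups. Preincubate the plasma, including that for calibrators, with inhibitory anti-TFPI antibodies for 15 minutes at 37°C, titrating from 100 µg/mL. Keep omitting phospholipid and corn trypsin inhibitor, and read for 90 to 120 minutes, limiting evaporation. Check that controls finish and treated blanks stay flat, ideally using plasma collected in low-contact-activation tubes, such as Sarstedt citrate Monovettes.

Don't exclude those controls, because you'd keep only the most active ones and bias the comparison. For existing runs, use lag and peak cautiously, since late lags repeat poorly and unfinished curves overestimate peak. Treat non-starters as censored at the run length, and report area to a fixed time instead of endogenous thrombin potential.

Alternatively, run both groups with 1 pM tissue factor and no added phospholipid, beside a trigger-only blank, although that mainly measures the vesicles' phospholipid surface. If tissue factor is your interest, supply 4 µM phospholipid instead and compare lags with and without a tissue factor-blocking antibody, or use a factor Xa generation assay, which is better at low levels.

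If the curves peak but level off above zero even with a trigger, check the raw fluorescence and calibration. Substrate exhaustion or poor correction for macroglobulin-bound thrombin can distort the tail, and setting the tail start manually may rescue existing runs.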